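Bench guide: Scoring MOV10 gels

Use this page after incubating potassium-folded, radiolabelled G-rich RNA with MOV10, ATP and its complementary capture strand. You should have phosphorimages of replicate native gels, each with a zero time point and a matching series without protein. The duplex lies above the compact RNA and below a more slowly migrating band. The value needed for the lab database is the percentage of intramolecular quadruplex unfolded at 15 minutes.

1. Box every RNA band, including the slowest. It may be an intermolecular quadruplex, which can generate the entire duplex signal while the intramolecular fold survives.
2. Divide each intensity by its lane's total, so that you can follow each species regardless of loading.
3. Enter 100 × [1 − m(15)/m(0)], where m is the intramolecular band's fraction. This band reports on that fold specifically.
4. Compare replicates with the protein-free series, because only extra loss is due to MOV10. An unchanged m means no detectable intramolecular unfolding, regardless of duplex yield.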